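When you locate a D-residue by comparing a peptide's higher-energy collisional dissociation (HCD) spectrum with that of its all-L form, precursor charge can decide whether you see the site at all. In liraglutide, a lipidated 31-residue peptide, the 4+ precursor reveals single central D-residues as intensity gains in nearby doubly charged y ions. The 3+ precursor also gives a complete set of fragments, yet does not reveal the sites. Choosing a precursor by fragment coverage can therefore lose the answer.

Why the charges differ is unknown. The gain itself may arise because the D-residue alters charge distribution and folding.

For liraglutide, isolate 4+. For any other peptide, even a similar one, first run the all-L form and a known central epimer at each abundant charge. Scan the collision energy for each, since lower charges usually need more energy to fragment. Look for a fragment near the known site that differs significantly across repeat spectra, but not between separate all-L runs. Without a known epimer, start with the highest charge giving good signal, though only as a guess.

Normalised collision energies of 15–30% work for 4+ liraglutide. Start at 20% and tune for contrast with the reference, since the energy giving more signal can give less contrast.

A workable routine is to collect 20 repeat spectra per sample, match b and y ions within 10 ppm, keeping their charges separate, and divide each intensity by the sum of all matched fragments. Subtract the reference values, test the differences with a t-test, and plot them along the sequence. In liraglutide, read the doubly charged y ions, because b ions and triply charged y ions do not mark the site.

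In a peptide of N residues, y(n) comes from cleavage after residue N − n. A significant gain points to that neighbourhood, with residue N − n and the one before it as first candidates. This offset rests on a few known sites and isn't established for unknowns, so confirm against synthetic epimers of the candidates.

A flat profile does not exclude a D-residue. Liraglutide gives markers for sites within positions 11–21, but no clear ones for positions 1, 2, 6, 9 or 30. Mixing with all-L peptide also weakens the marker: 25% epimer is detectable for at least one site, but don't count on trace detection. Whether the method carries over to other peptides, other instruments or multiple D-residues is open.

Use the charge and energy that distinguish your known epimer from its reference. If none does, use another method.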